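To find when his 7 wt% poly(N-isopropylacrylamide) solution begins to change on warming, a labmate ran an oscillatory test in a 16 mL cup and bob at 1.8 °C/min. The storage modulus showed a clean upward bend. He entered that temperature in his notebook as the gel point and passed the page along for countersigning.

I would not sign yet. Heating this quickly can place the bend too low, possibly because the sensor warms later than the solution. He should run unused portions at several rates down to 0.2 °C/min, see which way the bend travels, and quote the value where it settles. Not every lab sees the same shift, so an immersed thermocouple should confirm his. The entry should also read "pre-gel onset", since association can raise G′ before gelling or clouding. Claiming a gel point requires isothermal sweeps showing tan δ independent of frequency.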